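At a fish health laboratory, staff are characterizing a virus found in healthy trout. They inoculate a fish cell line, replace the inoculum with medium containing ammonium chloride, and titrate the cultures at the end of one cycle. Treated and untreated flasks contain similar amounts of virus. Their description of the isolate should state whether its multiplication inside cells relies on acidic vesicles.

Most people would divide treated by control yield and read a ratio near one as independence. But a step occurring at time t, with drug added at s, happens in cells exposed for t − s. If exposure history matters, the ratio depends on s, so R(s) = log10(treated/control) can be zero at s = 0 yet strongly negative during exponential growth.

Therefore, measure R at closely spaced starts before, during and after the rise, with matched controls and one harvest. Such reversals are little studied, but claiming independence requires R near zero throughout, with neutralization confirmed.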